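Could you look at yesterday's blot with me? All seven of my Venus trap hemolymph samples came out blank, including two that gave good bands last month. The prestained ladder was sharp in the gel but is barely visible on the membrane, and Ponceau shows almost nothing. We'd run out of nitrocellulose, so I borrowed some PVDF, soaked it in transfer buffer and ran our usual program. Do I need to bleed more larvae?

Probably not, if you have sample left. PVDF needs wetting in alcohol before transfer buffer, or it binds almost nothing, which explains your faint ladder and blank Ponceau.

1. Rerun the leftovers, starting with one of last month's positives if the others are scarce.
2. Wet fresh PVDF in 100% methanol for 30 seconds, until evenly translucent.
3. Rinse in water, soak in transfer buffer for five minutes, and transfer as usual without letting it dry.
4. Check the ladder and Ponceau before blocking. If they're still faint, check the stack orientation, buffer and current.

If you kept yesterday's gel wet and unfixed, you could try transferring it again, though most of the protein has probably gone. Only bleed more larvae for samples you've used up.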